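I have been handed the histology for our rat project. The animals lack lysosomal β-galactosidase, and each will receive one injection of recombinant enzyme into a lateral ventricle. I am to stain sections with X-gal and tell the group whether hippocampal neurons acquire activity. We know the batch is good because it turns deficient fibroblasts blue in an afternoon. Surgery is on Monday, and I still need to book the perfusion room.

Tuesday is tempting, but those fibroblasts were bathed in enzyme, and neurons lie deep in tissue. In mice, first-day staining sits mainly around vessels, and hippocampal neurons take about two days to turn positive. A Tuesday harvest could make a successful injection look useless.

So I will book Wednesday, a full 48 hours after dosing, at the earliest. The mouse evidence is thin and rats may differ, so I will pilot days two, three and four. If only vessels stain, I will look later before blaming delivery.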